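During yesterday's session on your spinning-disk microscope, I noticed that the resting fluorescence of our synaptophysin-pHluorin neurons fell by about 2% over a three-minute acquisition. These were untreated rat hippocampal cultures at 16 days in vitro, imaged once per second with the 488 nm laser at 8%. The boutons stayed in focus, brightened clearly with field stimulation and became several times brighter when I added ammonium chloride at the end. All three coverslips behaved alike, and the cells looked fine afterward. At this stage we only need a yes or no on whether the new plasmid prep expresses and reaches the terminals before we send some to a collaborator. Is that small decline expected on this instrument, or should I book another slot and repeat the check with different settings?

A 2% decline over three minutes is normal for this kind of imaging, and you don't need another slot. It is most likely mild photobleaching of surface pHluorin and background fluorescence over your 180 or so exposures.

Your answer on the plasmid is yes. Brightening with field stimulation shows that the reporter reaches terminals and enters vesicles that undergo exocytosis, and the severalfold rise in ammonium chloride shows that most of it sits in acidic compartments at rest, as it should. Three coverslips behaving alike is plenty for this check.

Go ahead and send the prep. Including your imaging settings, an example trace and images before and after ammonium chloride will give your collaborator a useful benchmark for their first transfection.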